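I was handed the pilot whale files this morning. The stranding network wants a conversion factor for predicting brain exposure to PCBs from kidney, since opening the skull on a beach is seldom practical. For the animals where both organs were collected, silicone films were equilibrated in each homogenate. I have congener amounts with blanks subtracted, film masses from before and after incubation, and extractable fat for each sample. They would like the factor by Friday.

Raw ratios would build an artefact into my factor, because films soak up lipid that carries PCBs. I can't assume it cancels, as organs may differ twofold or more. Scaling by extractable fat could point me backwards: kidney is leaner, yet I'd expect about 0.6% gain there against 0.3% in brain. That expectation is tentative, so the recorded masses must decide.

I'll compute each film's gain over its starting mass, f, then divide its apparent concentration by (1 + Kf). K is the congener's lipid/silicone partition coefficient, or roughly 23. Then I'll fit the factor.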